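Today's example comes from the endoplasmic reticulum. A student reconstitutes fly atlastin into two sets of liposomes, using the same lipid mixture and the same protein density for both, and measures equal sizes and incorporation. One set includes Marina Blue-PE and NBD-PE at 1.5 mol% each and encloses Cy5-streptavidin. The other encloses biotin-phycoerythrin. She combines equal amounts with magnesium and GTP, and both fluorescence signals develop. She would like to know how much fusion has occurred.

Most of you would subtract the baseline, normalize to detergent and compare the result with a calibration. Here, that is the right thing to do.

When would we need more? Think of synaptobrevin vesicles meeting syntaxin-1–SNAP-25 vesicles in the presence of C2AB. Those partners differ. One might draw dye from the other, or contain a subset that fuses repeatedly. The explanations are unproven, but the signals can change greatly according to which partner holds which probes, so there we run both assignments.

Now look at her liposomes. They have the same protein, at the same density, in the same lipids. Exchange the probes and you have labeled atlastin vesicles meeting unlabeled atlastin vesicles, which is the experiment she has already done. She can go straight ahead.

First, she records the reaction with 5 µM unlabeled streptavidin outside, so that escaped phycoerythrin cannot masquerade as content mixing. Alongside it she runs a sample without GTP to see the background.

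Second, she adds detergent and corrects for the added volume. Her normalized lipid signal is the rise in donor fluorescence during the reaction divided by the rise from baseline to the detergent value. For the content maximum, she lyses a parallel sample without the external streptavidin, which would otherwise block the probes from pairing.

Third, she makes standards at several dye densities and calculates E = 1 − F/F₀, with F the donor intensity before detergent and F₀ the corrected intensity afterward. One round between equal-sized vesicles halves the density x, giving [E(x) − E(x/2)]/E(x). Expect roughly 15–20% at her density, so a modest signal can mean a lot of fusion.

Fourth, she titrates the content probes against each other to learn how that signal responds to their ratio. Finally, she repeats the reaction with independent preparations and reports the calibrated lipid result together with content mixing.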